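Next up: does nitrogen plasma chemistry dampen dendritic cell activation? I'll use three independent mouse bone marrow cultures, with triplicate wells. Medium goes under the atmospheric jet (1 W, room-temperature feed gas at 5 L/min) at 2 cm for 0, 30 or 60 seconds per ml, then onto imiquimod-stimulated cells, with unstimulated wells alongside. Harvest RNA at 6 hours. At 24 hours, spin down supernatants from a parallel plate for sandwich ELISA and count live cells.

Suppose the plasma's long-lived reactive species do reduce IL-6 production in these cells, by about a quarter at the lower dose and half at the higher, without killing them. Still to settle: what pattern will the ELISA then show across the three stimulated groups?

Let's start with the medium under the jet and ask whether we are simply heating it. One watt for 60 seconds is 60 joules, enough to warm 1 ml by about 14 °C if every joule stayed there. Much of that leaves with the gas, evaporation cools the liquid, and the cells are not present during treatment. We would expect a change of roughly a few degrees, which disappears in the incubator.

The gas also carries off water, concentrating what remains. A rough estimate is a few percent in a minute, too little to rival a 25 or 50 percent effect when we transfer equal volumes.

Next the medium reaches the cells, which make IL-6 and secrete it over hours. Could leftover oxidants damage that protein or disturb the ELISA? The IL-6 never meets the jet or its short-lived radicals. Peroxide is largely consumed by cells and medium before much cytokine accumulates, and nitrite and nitrate do little to proteins at buffered pH. When we spin, soluble IL-6 stays in the supernatant, and the ELISA washes remove the medium before the peroxidase step. Nothing here should cause an appreciable dose-dependent loss.

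So we expect the ELISA to follow production, with IL-6 highest at 0 seconds, about 75 percent of that at 30 seconds and about 50 percent at 60 seconds, reading samples within the standard curve. Live counts should be similar across the three groups, and the unstimulated wells should sit near baseline.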